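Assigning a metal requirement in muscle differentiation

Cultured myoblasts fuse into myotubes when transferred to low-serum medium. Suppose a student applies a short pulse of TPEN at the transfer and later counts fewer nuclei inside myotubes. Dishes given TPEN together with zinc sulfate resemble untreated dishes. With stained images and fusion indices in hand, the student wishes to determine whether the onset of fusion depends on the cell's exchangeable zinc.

The question calls for a direct test of copper. TPEN has log stability constants of 15.6 for Zn(II), 16.8 for Cu(I) and 20.6 for Cu(II). Although cells buffer Cu(I) tightly, oxygen traps any that reaches TPEN as Cu(II), drawing the transfer onward. Added zinc occupies the chelator and stops this process. Fusion should therefore recover whichever metal it requires.

Begin by finding tolerated doses of every compound, including metal complexes. Then treat parallel dishes with vehicle, TPEN, the membrane-permeant Cu(I) chelator PSP-2, and PSP-2 carrying one equivalent of Cu(I). These four conditions take priority over further zinc controls. Where there are enough cells, verify depletion by inductively coupled plasma mass spectrometry.

Inhibition by PSP-2 that disappears on copper loading points to copper, though it does not exclude an additional role for zinc. Inhibition by TPEN alone, despite verified copper loss with PSP-2, favors zinc but leaves iron and manganese open. Manipulating a zinc transporter can help decide. Inhibition by a loaded chelator suggests an action unrelated to metal withdrawal.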